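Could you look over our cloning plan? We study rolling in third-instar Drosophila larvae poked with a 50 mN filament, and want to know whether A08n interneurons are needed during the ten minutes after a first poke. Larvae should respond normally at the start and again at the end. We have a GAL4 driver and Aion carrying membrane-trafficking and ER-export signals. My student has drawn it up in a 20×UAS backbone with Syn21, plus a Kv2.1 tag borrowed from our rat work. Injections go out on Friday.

Change the backbone before Friday. Trafficking-enhanced Aion needs less expression than its parent, and at 20×UAS it can weaken nociception in larvae that have had no activating light. Your first poke would then be delivered to an already compromised circuit.

1. Move the insert into pUAST-attB, which has 5×UAS, and integrate at attP2. Drop Syn21 as a precaution. If you can afford two lines, put the 20×UAS version at attP2 as well. The backbones differ in more than UAS number, so treat that as a comparison of whole vectors.

2. Leave off Kv2.1. You cannot expect it to improve larval silencing just because it helps in rat cells.

3. Before using blue light, score rolling in dark-reared, retinal-fed larvae alongside driver-only, effector-only and no-retinal animals. This is the decisive check, since even a defective line may roll less when illuminated. If rolling is already low, look for stray light, then reduce expression. Only normal dark rolling combined with poor silencing justifies an increase.

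4. Give 30 seconds of 460 nm light at 0.08 mW/cm². The channels close so slowly that openings add up, making a bright pulse unnecessary.

5. Poke separate batches at one, five and ten minutes. With a closing time constant around 15 minutes, exp(−10/15) leaves about half of the opened channels still open at the end. Confirm that this is enough with your variant.

6. In fresh larvae, follow the blue exposure immediately with 595 nm at 7 mW/cm² and check that rolling largely returns.

Keep the line if dark rolling matches the controls, rolling stays clearly reduced for ten minutes, and the reset works. Do not demand zero rolling. Support for this vector choice comes from just one opsin and circuit, and a weak driver could need more expression, so let step 3 and the silencing test decide.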